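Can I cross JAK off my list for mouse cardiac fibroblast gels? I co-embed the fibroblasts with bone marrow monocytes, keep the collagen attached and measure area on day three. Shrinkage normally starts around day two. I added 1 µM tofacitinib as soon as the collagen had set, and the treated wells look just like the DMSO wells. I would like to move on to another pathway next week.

**Best answer:** Test addition time first. In such co-cultures, tofacitinib can miss at setup yet prevent most contraction when started a day later. Repeat with vehicle, 0 h and 24 h arms, keeping that last group drug-free until then. Pipette into the existing medium before shrinkage begins, match DMSO, and make delayed drug versus vehicle your main comparison. Daily redosing may not substitute, since early exposure could itself change the cells. Evidence for 24 h is thin, so try nearby times in mouse cells and verify phospho-STAT3 suppression before dropping JAK.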